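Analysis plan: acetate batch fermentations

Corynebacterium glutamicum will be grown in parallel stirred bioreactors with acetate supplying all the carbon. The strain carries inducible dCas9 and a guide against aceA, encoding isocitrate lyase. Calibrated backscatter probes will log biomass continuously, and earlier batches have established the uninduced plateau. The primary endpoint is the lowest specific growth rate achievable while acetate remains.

The conventional choice would be to charge each vessel with inducer before inoculating. That may favor weakly silenced cells during lag and can leave the minimum rate almost twice as high. We will therefore dose once ln(biomass) begins a straight ascent, with biomass still under one eighth of its plateau, allowing three doublings for isocitrate lyase to dilute. The endpoint will be the smallest sliding-window slope of ln(biomass) after dosing and before acetate runs out. Because this advantage is unverified for aceA, companion vessels will be dosed at inoculation.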